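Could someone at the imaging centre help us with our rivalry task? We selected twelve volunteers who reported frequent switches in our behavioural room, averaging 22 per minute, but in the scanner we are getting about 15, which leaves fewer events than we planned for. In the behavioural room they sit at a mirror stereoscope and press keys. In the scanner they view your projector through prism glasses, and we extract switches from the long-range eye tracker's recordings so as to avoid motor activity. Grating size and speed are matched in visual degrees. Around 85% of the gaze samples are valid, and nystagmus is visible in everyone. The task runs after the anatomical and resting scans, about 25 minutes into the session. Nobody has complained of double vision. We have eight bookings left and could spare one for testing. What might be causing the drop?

My best bet is the change in scoring. Extracting switches from nystagmus can miss a fraction of real ones while adding a few false ones, so fast switchers like yours tend to be undercounted. Gaps can hide more, even with 85% valid samples.

Three other causes could contribute:

- Selecting high scorers produces some regression to the mean. Retest them in the behavioural room for a fair baseline.
- Passive viewing and drowsiness can slow rivalry. Run the task first, with short runs and a chat between them.
- Lower projector luminance or contrast can also slow it. Measure both through the prisms and match the stereoscope.

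First, check existing recordings against the raw traces for missed switches. Rescore with less smoothing and a shorter minimum duration if the misses are mostly brief percepts, but longer ones can be missed just as often. Then use the spare booking for two or three volunteers, alternating key-press and passive blocks early and late, with eye tracking throughout. Add a short replay with known physical reversals to count misses and false detections.

If keys give more switches than the eyes in the same block, tune the scoring against them and validate it on separate blocks. If only passive or late blocks are slow, address attention or task order. If everything is slow compared with the behavioural retest, suspect the display.

Should the rate stay at 15, the detected events are still usable provided they align with real switches, and about 50% more task time restores your event count. You may need less if the slowing is real, since wider spacing makes BOLD responses easier to separate.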